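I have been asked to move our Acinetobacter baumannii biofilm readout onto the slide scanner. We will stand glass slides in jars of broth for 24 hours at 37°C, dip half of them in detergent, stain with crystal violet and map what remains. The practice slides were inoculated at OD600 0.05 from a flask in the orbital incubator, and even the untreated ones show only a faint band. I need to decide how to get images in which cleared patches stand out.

I could raise the contrast, but that adds no biofilm. The flask is what I should change. Shaken starters give much less biofilm on glass than static ones, and matching OD does not erase that history, whichever instrument reads the stain. I will grow the starter unshaken for about 24 hours at 37°C, mix only at harvest, and dilute straight to 0.05. Since the size of the gain is uncertain, I will first scan slides from three independent starters grown each way, matched for age and OD.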